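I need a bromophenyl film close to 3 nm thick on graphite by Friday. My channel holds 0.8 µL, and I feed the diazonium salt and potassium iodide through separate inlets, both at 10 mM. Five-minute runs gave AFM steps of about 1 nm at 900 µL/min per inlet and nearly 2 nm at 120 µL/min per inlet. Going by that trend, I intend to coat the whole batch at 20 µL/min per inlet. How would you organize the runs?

Extending that trend could get the direction wrong and leave your batch with about a third of the thickness you expect. Iodide generates aryl radicals but also becomes iodine, which traps them extremely quickly. Slow flow lets iodine collect, so the surface can see fewer radicals despite better mixing.

Divide your channel volume by the combined flow. At 120 µL/min per inlet, residence time is 0.2 seconds, already a sensible starting point. At 20, it is 1.2 seconds, where a short run may give only a monolayer.

Slow-flow evidence is sparse and the iodine explanation is inferred, so check your own channel. Run 60 and 240 µL/min per inlet for five minutes each. Scratch to bare graphite and compare steps at the position you measured before. If you cannot spare the samples, stay at 120.

Get the remaining thickness from time at the best flow, since that delivers more radicals without raising the steady iodine level. Later layers grow slowly, so try two hours on one piece and measure it before committing the batch.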